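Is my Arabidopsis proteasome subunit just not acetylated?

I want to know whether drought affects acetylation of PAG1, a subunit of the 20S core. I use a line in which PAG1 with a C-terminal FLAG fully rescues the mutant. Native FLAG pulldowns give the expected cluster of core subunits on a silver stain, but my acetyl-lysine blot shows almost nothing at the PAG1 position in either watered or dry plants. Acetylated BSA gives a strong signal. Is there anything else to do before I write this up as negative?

Best answer: Repeat it with PAG1 untagged, using another core subunit as the handle. So far you have only tested PAG1-FLAG, and a terminal tag can suppress a protein's modification. Rescue and assembly do not establish that acetylation is intact.

The precedent is yeast Shs1, whose acetylation is greatly reduced by C-terminal GFP and apparently by a small epitope too. A terminus may be needed for modification elsewhere, so neither FLAG's size nor its distance from candidate lysines clears it.

1. Obtain a line with native PAG1 and a tagged core partner. Choose a bait that recovers PAG1 well and migrates away from it. If you can afford only one more preparation, use this line.
2. Purify from watered and dry plants under native conditions, with deacetylase inhibitors present and washes that keep the core together.
3. Divide each eluate between silver staining and blotting. Core subunits are close in size, so test gel conditions until PAG1 resolves. You may need a two-dimensional gel.
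4. Confirm its identity by mass spectrometry, checking for other subunits at the same position.
5. Probe with two independent acetyl-lysine antibodies if possible, since their site preferences differ. Read untagged PAG1, and treat a blank bait band as inconclusive.
6. Calculate acetyl signal divided by recovered PAG1 for each sample, and compare these ratios between treatments.
7. Run your FLAG preparation alongside. Keep using that line for acetylation work only if its normalized signal agrees with the native protein's.

The evidence for this problem comes from unquantified blots of one protein, and PAG1 may tolerate its tag perfectly well. Step 7 lets you check. Moving FLAG to the N terminus is an untested remedy, and a partner's tag can have effects too, so try a second bait if native PAG1 is also blank.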